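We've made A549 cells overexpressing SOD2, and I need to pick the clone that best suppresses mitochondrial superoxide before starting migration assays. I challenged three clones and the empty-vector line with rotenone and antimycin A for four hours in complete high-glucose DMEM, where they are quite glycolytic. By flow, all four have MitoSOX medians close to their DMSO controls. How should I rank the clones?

In glycolytic cancer cells, MitoSOX can stay near baseline through hours of rotenone and antimycin as long as glucose is present. Your empty-vector line didn't respond, so there was no rise for SOD2 to suppress, and these data can't rank the clones.

Repeat the challenge without glucose. That pairing can raise the signal sharply where either part alone does little, probably because glucose provides ATP and NADPH for antioxidant defense. A bigger dose is unlikely to substitute.

1. Start with empty-vector cells, grown normally. Cross DMSO or inhibitors with glucose present or absent. This check matters because the effect rests on limited evidence and isn't seen everywhere.
2. Use glucose-free DMEM containing normal cystine and glutamine, ideally with dialyzed serum. Regular serum at 10% contributes around 0.5 mM glucose.
3. Supplement it with rotenone at 0.5 µM and antimycin A at 100 µM. As the latter is high, test 1–10 µM alongside and take the lowest that works.
4. After two warm PBS rinses, treat for 4–6 hours. A549 cells express abundant SLC7A11 and may die by disulfidptosis in that time, so sample earlier as well.
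5. Label for 30 minutes with 5 µM MitoSOX, preferably in glucose-free buffer rather than standard HBSS. Lower the dye if it isn't confined to mitochondria. Wash and acquire promptly with a compatible viability stain.
6. Take the shortest exposure that clearly raises the live-cell median, and apply it to all four lines in independent repeats.

For each line, subtract the glucose-free DMSO median from the glucose-free inhibitor median. Rank by suppression, calculated as 1 − (clone's rise ÷ empty vector's rise). An effective clone should lose most of the rise. Don't rank by survival, since SOD2 can remove the signal while the cells still die of starvation.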